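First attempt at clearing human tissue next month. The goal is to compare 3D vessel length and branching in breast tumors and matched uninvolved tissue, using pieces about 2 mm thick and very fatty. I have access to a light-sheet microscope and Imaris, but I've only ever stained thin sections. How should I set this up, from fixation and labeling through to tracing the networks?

I would use iDISCO+, because solvent clearing handles fat well, and label vessels for both CD31 and CD36. Practice on spare tumor and uninvolved tissue first, since dense tumor limits antibody penetration while fat limits clearing.

Fix pieces about 5 × 5 × 2 mm promptly in 4% paraformaldehyde for 24 hours at 4°C. Dehydrate through graded methanol, an hour per step, and delipidate overnight in 2:1 dichloromethane and methanol in a fume hood, repeating for fatty pieces. Wash in methanol, bleach overnight in 5% hydrogen peroxide in methanol at 4°C, and rehydrate. If fat stays cloudy, switch to Adipo-Clear, which delipidates more thoroughly.

Put CD31 in far red and CD36 in red. Normal lobular capillaries can show CD36 without detectable CD31, while tumor vessels are mostly the reverse, so CD31 alone can underestimate normal length and branching. This may not hold in every lab, so test both labels on methanol-treated thin sections first, checking that CD36-only tubes have a laminin sheath and join CD31-positive vessels. Adipocytes also carry CD36, so if they swamp the signal, try Ulex europaeus lectin I in red instead. Avoid CD34 alone, which also stains breast fibroblasts. Permeabilize and block for two days each, then give the primaries, starting around 1:100, and the secondaries, around 1:500, five to seven days each at 37°C with rocking and azide. Wash for a day or two after each, and spin the secondaries to remove aggregates.

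Embed in 1% agarose, since delipidated fat is fragile. Dehydrate, repeat the dichloromethane step and clear in dibenzyl ether, or ethyl cinnamate if your microscope facility prefers it. Image at 1 to 2 µm per pixel with 2 to 3 µm steps, collecting green autofluorescence for anatomy. A bright rim with a dim center usually calls for longer incubation, retitration or 1 mm slices.

In Imaris, subtract background, mask adipocytes by shape and merge the two vessel channels. Create a Surface, fill hollow lumens and run Filaments on the mask with an algorithm that permits loops. Check several subvolumes by hand, because gaps and spurs distort branch counts. Report length and branch points per mm³, paired by patient. Analyze fat and fibroglandular tissue separately, or you will mostly measure fat content, and photograph pieces before and after clearing because they shrink differently.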